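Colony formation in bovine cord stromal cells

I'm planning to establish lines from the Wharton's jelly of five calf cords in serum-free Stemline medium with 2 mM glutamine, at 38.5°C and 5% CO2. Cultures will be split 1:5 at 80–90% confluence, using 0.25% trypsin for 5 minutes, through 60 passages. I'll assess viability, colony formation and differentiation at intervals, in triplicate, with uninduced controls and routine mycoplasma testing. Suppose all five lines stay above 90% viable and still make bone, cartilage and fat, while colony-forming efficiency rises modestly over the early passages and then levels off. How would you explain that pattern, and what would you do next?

Each 1:5 split requires about 2.3 population doublings, so ten passages represent roughly 23 doublings and sixty about 140, or more allowing for plating losses. Non-dividing cells from the original tissue fall below 1% of their starting share within three passages. Among dividing cells, a clonogenic subset starting at 10% and growing 20% faster would reach half the culture in roughly seven passages. Ordinary enrichment and adaptation to the medium therefore act quickly enough to give a modest early rise, which levels off once poor growers are gone.

Chromosomal variants could also be selected. However, a variant starting at one cell in a million with the same advantage would need roughly 100 doublings, or over 40 passages, to take over. Explaining an early, modest rise in five independent lines this way would require common or very strongly favoured variants in every one. That is much less likely than enrichment.

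The late passages are a separate matter. A total of 140 doublings exceeds the usual lifespan of primary stromal cells and leaves time for variants to spread. Viability and differentiation cannot exclude this, since aneuploid cells can retain both. Steady colony formation gives no positive sign of transformation, but it does not certify a normal genome.

The likeliest explanation is early selection and adaptation of clonogenic stromal cells, followed by a stable population that retains trilineage capacity. It does not show that individual cells gained stemness. The next steps are to bank early stocks, record cumulative doublings, and karyotype each line at about passages 5, 20, 40 and 60, expecting 60 chromosomes. Species and line identity, senescence, telomerase and anchorage-independent growth should be checked before late cultures are described as normal cord cells, and early passages are preferable for routine work meanwhile.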